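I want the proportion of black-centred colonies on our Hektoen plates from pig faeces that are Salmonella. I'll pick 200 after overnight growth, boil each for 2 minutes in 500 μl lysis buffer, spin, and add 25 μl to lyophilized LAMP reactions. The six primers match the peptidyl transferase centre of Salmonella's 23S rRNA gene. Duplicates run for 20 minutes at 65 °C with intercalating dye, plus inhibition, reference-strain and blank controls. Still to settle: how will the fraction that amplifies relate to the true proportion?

The primer target is the weak point. The peptidyl transferase centre is among the most conserved stretches of sequence in bacteria, and it is nearly identical across the Enterobacterales. Six primers that match Salmonella there will match its relatives too. LAMP's use of several binding sites only gives specificity when those sites differ between organisms.

This would matter little if the other black-centred colonies were rare or distantly related. On Hektoen plates from pig faeces, however, they are mainly hydrogen sulphide producers such as Citrobacter and Proteus, which can easily outnumber Salmonella. These are exactly the organisms that the assay has to reject.

The short run is unlikely to rescue it. A colony contains roughly 10^8 cells, and each reaction receives a twentieth of the lysate, so there will be millions of genomes, each with about seven copies of the target. That much template should amplify within 20 minutes even with an occasional mismatch, and the dye will report the product whatever its source. The planned controls will all look correct, because none contains a related organism that ought to be negative.

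The fraction that amplifies will therefore probably be close to 100%, whatever the true proportion. If 40 of the 200 colonies were Salmonella, nearly all 200 could still be positive. The result would be only an uninformative upper limit, and duplicates would simply reproduce the error.

Before picking colonies, switch to a validated primer set for a Salmonella-specific target such as invA. Test it on Citrobacter, Proteus and E. coli lysates prepared at the same strength, and subculture the picks so that a sample of positives and negatives can be identified biochemically and serologically. The positive fraction will then estimate the true proportion, with a 95% sampling margin of about seven percentage points at worst, if the picks are independent.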